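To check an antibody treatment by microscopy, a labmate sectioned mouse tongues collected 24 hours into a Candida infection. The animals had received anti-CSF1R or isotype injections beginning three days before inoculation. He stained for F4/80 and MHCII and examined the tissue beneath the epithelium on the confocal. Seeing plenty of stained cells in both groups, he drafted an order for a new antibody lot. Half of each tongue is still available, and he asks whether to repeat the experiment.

Those images are what a successful treatment could well produce. Experience in other organs suggests that macrophages should vanish, but after this short course the infected tongue keeps about its usual complement of Langerin⁻ CD11c⁺MHCII⁺ macrophage-like cells. The population that largely disappears is the Langerin⁺ dendritic cell, which he should seek in the epithelium above the region he imaged.

Before ordering anything, he should stain the remaining tissue for Langerin and MHCII, ideally as epithelial sheets. He should count positive cells per square millimetre in matched regions, blind to treatment, and average by mouse. The reference must be the infected isotype group, since infection alone thins this population. A marked further loss shows that the antibody was active. If the cells remain at control density, checking the lot and dosing becomes reasonable.

Switching to CD64 would not help, because in the tongue it also labels Langerin⁺ dendritic cells brightly. Nor should he declare every macrophage untouched. Support for the pattern is narrow, partial losses are possible, and it does not cover macrophages lacking CD11c or MHCII.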